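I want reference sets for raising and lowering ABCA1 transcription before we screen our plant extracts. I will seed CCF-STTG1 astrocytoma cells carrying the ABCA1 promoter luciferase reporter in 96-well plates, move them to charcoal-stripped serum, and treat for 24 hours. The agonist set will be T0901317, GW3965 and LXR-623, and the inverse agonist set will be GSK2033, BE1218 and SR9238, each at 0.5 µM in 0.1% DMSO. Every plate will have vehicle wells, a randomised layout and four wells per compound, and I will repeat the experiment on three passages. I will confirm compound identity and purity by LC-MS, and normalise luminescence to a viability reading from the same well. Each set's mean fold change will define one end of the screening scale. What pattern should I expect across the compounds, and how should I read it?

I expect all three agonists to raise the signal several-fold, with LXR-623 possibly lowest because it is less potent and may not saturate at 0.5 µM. Do the other three belong together by anything more than their published name? Inverse agonism describes behaviour in a particular assay, and it need not carry over to another cell or promoter. Here GSK2033 and SR9238 tend to lower the signal, but BE1218 tends to raise it partway towards T0901317. Nothing in its name or structure predicts this, and it had to be discovered by putting the compound on cells. Support is limited, so I will treat it as a provisional partial agonist.

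The check is to compare each compound with vehicle on all three passages before calculating any set mean. A reproducible rise with BE1218, with sound identity and viability, should be read as likely real activation. Pooling it with the suppressors would drag my lower anchor towards or even above baseline.

I will run the plates and group compounds by the direction I measure. I expect GSK2033 and SR9238 alone to set the bottom of the scale, with BE1218 reported separately unless it actually suppresses.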